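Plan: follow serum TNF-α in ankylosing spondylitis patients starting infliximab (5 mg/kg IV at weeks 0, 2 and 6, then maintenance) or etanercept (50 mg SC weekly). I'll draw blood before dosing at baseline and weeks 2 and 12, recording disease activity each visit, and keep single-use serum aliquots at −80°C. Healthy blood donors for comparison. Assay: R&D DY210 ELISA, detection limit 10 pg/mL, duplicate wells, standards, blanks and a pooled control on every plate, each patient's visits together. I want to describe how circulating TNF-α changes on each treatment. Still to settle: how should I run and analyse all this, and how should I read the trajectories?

Let's follow the TNF from patient to plate. Both drugs neutralise it, but they also carry it. Free TNF clears within tens of minutes, whereas drug-bound TNF persists for days. Even before dosing, we have drug at µg/mL against TNF at pg/mL, so nearly all TNF is bound, and the total can build up many-fold without any increase in production.

Could the drug hide it from our antibodies? It can, but masking must cancel that accumulation to give a fall. If we accumulate fiftyfold and detect only a tenth, we still read a fivefold rise. Etanercept also releases TNF fairly readily, so dilution, incubation and washing let the capture antibody collect TNF that was neutralised in the patient. Infliximab holds on more tightly and may mask more, so the two arms aren't on a common scale.

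Clotting can release a little TNF, and tubes can adsorb a little, but uniform processing and single-use aliquots keep those effects small. Our standard diluent matters more because it contains no drug, so good standards and pooled controls won't reveal the interference. We also have little room to see a fall, since many donors and baseline samples will sit below 10 pg/mL.

So we should expect measured TNF to rise on etanercept by weeks 2 and 12, even in patients who improve. On infliximab it may look flat or rise, depending on recovery. Before running the study samples, we should spike TNF into serum with and without each drug at trough concentrations, and check recovery and dilution linearity. We then use a fixed dilution and incubation time, measure drug troughs, treat undetectable values as censored, and analyse each arm separately. We report "immunoreactive TNF, including drug-bound TNF", without reading a rise as treatment failure or ranking the drugs by it. Response comes from disease activity and CRP, and any claim about active TNF needs a bioassay.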